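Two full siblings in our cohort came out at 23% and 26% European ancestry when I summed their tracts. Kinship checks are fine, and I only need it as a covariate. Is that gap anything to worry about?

No, a three-point gap is normal for full siblings. Each inherits a different half of each parent's genome, so admixed parents pass on somewhat different amounts of European ancestry to each child. Tract calling adds a little noise on top.

Use each sibling's own value as the covariate, and account for their relatedness as usual, for example with a kinship matrix in a mixed model. If you include several ancestry proportions that sum to one, leave one out to avoid collinearity. If you're also fitting PCs, check whether the leading ones already capture European ancestry, in which case you don't need both.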